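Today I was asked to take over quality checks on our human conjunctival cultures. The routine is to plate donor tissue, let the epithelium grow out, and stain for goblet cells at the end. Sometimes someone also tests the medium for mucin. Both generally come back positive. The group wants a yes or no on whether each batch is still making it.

“Still making” is a question about time. Stored mucin could keep both tests positive after MUC5AC message has disappeared and hardly any full-size protein is left.

So my first job is saving uncultured cells from every donor, since much is lost in week one. Against those, I'll track MUC5AC mRNA and the blot smear from about 500 kDa up, at one and two weeks. I'll also follow cellular and released mucin, matching collection periods and correcting for cell protein. A yes requires every measure to hold. Stained cells without transcript get a no.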